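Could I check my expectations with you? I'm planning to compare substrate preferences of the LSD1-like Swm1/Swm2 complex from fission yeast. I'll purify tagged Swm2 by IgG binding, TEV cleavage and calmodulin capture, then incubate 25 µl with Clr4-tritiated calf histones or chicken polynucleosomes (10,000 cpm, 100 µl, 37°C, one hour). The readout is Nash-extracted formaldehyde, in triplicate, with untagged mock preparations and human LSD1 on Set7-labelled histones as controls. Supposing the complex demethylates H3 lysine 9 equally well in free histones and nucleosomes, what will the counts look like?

You should see similar counts from free histones and nucleosomes, both above their untagged mocks, which should sit near background. Human LSD1 should give a clear signal on its Set7-labelled substrate.

Each labelled methyl group removed becomes tritiated formaldehyde, and the Nash product extracts the same way whichever substrate it came from. With 10,000 cpm going into each, equal fractional turnover gives equal mock-subtracted counts. For illustration, 5% release would be about 500 cpm before extraction losses. I wouldn't expect all the label to come off, since LSD1-type chemistry cannot remove methyl groups from trimethylated lysine.

Could a stray yeast enzyme be supplying the signal? It would have to survive two affinity steps and a specific protease elution, and anything that simply sticks to the resins would appear in your mock too. Something bound specifically to Swm1/Swm2 would matter for naming the catalytic subunit, but you are comparing substrates using the same purified complex. So I'd go ahead, expecting a nucleosome-to-histone ratio near one.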